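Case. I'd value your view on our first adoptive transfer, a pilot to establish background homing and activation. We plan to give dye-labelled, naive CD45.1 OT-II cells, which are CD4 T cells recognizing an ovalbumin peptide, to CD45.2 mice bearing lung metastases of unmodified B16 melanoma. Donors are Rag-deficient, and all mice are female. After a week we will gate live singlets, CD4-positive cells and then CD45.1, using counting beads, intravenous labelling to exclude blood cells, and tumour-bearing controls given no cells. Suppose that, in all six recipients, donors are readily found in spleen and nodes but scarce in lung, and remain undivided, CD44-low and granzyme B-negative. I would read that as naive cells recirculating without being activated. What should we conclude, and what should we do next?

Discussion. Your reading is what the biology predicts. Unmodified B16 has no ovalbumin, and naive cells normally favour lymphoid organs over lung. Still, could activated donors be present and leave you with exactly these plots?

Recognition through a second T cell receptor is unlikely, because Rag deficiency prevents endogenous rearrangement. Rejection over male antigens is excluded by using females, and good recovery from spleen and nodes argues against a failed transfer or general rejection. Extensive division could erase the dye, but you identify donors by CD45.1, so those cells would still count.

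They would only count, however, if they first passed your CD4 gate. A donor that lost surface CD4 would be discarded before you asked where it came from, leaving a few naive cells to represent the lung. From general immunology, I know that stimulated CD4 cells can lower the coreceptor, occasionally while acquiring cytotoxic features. But what would stimulate them here? The tumour is unmodified, so the mice contain no ovalbumin, and these donors have no second receptor with which to recognize anything else. They also went in naive, so they bring no earlier activation with them. Naive cells are normally primed in lymphoid tissue before entering lung, and that would leave divided, CD44-high donors in the nodes or spleen. You find those donors undivided and CD44-low in all six mice. With neither a stimulus nor any trace of a response, I expect the cells to keep their CD4 and fall inside your gate.

The scarcity in lung needs no further explanation. Naive cells use CD62L and CCR7 to enter nodes, and most of those in the lung are passing through its vessels, where your intravenous label excludes them. The mice given no cells show how many of the remaining events are noise.

I would conclude, as you do, that the donors engrafted and are recirculating as naive cells, with little lung entry and no detectable activation at one week. This does not tell you how they will behave when their antigen is present. Use these counts and phenotypes as your background, and go on to ovalbumin-expressing B16 with the unmodified tumour alongside.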